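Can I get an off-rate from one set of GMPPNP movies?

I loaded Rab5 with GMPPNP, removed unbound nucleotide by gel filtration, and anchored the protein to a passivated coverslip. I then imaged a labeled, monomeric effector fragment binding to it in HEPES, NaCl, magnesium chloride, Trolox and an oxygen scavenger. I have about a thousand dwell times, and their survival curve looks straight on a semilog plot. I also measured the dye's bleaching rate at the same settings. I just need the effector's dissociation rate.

Fit a single exponential and subtract your bleaching rate: koff = kobserved − kbleach. That standard treatment is appropriate here.

Analog dwell times become harder to interpret when free GTP competes with the analog and hydrolysis provides a way out. Ribosome-bound EF-G, for example, appears to change nucleotide without leaving, which makes its stall length depend on the mixture. You removed unbound nucleotide, and your imaging buffer supplies none. No GTP is available to enter the pocket and end an event, so you have no ratio to titrate.

To do the calculation, choose the shortest dwell you detect reliably, discard shorter events, and subtract that cutoff from each remaining duration. Add up those times, including events cut short by the end of the movie. Divide the number of disappearances you actually saw by this total to obtain kobserved. Subtract kbleach, and bootstrap over binding sites for an interval. If bleaching accounts for much of the observed rate, repeat at lower power. Report the result for GMPPNP-loaded Rab5, stating your buffer and temperature.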